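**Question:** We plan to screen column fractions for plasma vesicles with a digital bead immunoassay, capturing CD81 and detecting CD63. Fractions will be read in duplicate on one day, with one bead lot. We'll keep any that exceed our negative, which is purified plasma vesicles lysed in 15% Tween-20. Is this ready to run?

**Best answer:** Drift between runs is the usual worry with a cutoff, but one day and one bead lot take care of that. I'm more concerned that your negative assumes that a destroyed object is undetectable.

A method that needs only a small piece can keep working after the whole is ruined. Spiders kept for years in strong ethanol can still yield gene sequences from their RNA, probably because drying slows decay and overlapping scraps are enough.

Your beads will count any scrap bearing both proteins. The cutoff will therefore be too high, and you could discard good fractions.

In fact, 15% Tween-20 can raise this signal to nearly three times the untreated reading, probably by splitting each vesicle into several countable pieces. The evidence is limited, but extended sonication is the better-supported negative. Sonicate a detergent-free aliquot for about 20 minutes, keeping it cool, and read it beside a blank and an equal untreated input. Instruments differ, so first try 0, 5, 10, 20 and 30 minutes, and use the shortest time at which the signal settles near the blank.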